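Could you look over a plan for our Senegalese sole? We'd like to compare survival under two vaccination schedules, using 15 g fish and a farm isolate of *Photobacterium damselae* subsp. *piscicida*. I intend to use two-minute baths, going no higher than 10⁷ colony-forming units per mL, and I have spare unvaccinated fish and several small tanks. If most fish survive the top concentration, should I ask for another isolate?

High survival could lead you to discard a perfectly suitable isolate. In 10 g yellowtail kingfish, this bacterium kills readily by injection, yet brief baths leave survival relatively high because it gets through skin and mucus poorly. A small tail cut makes deaths follow dose. That is known for one isolate in those kingfish, so your sole need their own check.

With ethical approval, put small groups of unvaccinated sole in separate tanks. Anesthetize them all alike, give half the groups a single 1–2 mm scalpel cut on the tail, and leave the others intact. Bathe every group for two minutes at your highest planned concentration, then monitor disease and confirm cases by culture.

Bear in mind that a cut can hide vaccine protection acting at the skin, so keep your ordinary bath if the intact sole develop enough disease. If only the cut sole do, entry is your limit. In that case, keep the isolate, adopt the cut, and titrate in cut, unvaccinated fish from the same cohort before comparing schedules.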